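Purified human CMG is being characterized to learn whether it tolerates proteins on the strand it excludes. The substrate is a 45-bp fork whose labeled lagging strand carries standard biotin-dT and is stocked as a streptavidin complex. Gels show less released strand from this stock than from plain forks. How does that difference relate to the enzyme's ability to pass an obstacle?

A fork yields product only if a helicase loads and then finishes. Write the plain yield as Y₀ = L₀U, where L₀ is the loaded fraction and U the completion probability.

Let q be the fraction of loaded forks bearing protein at the encounter, and b the relative chance of finishing past it. With loading L₁, the yield ratio is approximately

R = (L₁/L₀)(qb + 1 − q).

Reading R as b therefore assumes equal loading and full occupancy. Pre-bound protein can cost about half the yield on a short fork, probably through L₁. Streptavidin also lowers q by leaving duplex biotin-dT, despite being stable on single strands. The procedure must bring both L₁/L₀ and q near one.

1. Secure q with traptavidin, which releases biotin roughly ten times more slowly. Challenge the bound duplex with free biotin, without enzyme, for the assay's duration and at its temperature. If loss is substantial, try a PEG4 spacer.
2. Equalize loading, the crucial step, by incubating 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C.
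3. Split the mixture, giving one portion excess traptavidin and the other buffer. Try 5–10 minutes, establishing saturation by a pilot gel shift.
4. Add 2.5 mM ATP with excess biotin for 10 minutes at 30°C.
5. Stop with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor. Run unheated samples on a native gel.
6. Check that free biotin leaves the shifted fraction unchanged and that released strands still carry protein. A leading-strand roadblock should inhibit strongly.

R now approximates b. Run a roadblock-first reaction in parallel, because the loading penalty is inferred from mixing order and may differ for human CMG on this fork. Even R near one can conceal a pause, which requires a single-turnover time course to detect.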